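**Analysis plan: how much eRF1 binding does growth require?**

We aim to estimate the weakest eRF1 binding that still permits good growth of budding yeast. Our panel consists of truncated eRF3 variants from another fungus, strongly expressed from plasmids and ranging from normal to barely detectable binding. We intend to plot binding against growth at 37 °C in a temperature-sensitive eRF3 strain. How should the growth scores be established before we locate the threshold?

The threshold will rest on growth measured with resident eRF3 depleted. Weak binders can grow poorly in a temperature-sensitive host and well after depletion, while normal binders stay unchanged. Such a shift would make the original plot overstate how much binding cells need. The inactivated protein might compete for eRF1, or the variants might be heat-sensitive. Because the evidence is slight and qualitative, and laboratories report differing results, we will check for the shift directly.

1. We will place chromosomal eRF3 under a tet-OFF promoter and grow transformants on selective plates with 7.5 μg/ml doxycycline.
2. We will blot for the resident protein under each assay condition. The strain will count as a null only where that protein is gone.
3. We will spot the panel in both hosts at 37 °C. Wild type and empty vector will define the ends of the scale, and a partly defective normal binder will show whether the new host helps impaired variants generally.
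4. We will also plate the depletion host at 30 °C, to separate the effect of temperature from that of the host.
5. We will examine good growers for a fall in score. When a protein assembles with itself, the resident copy can hide defects, as happens with the bacterial sliding clamp.
6. If only weak binders recover at 37 °C, we will add back the temperature-sensitive protein. Renewed poor growth would support competition, which we will not claim without this test.

Variants that recover only at 30 °C will be reported as heat-sensitive and left out of the threshold estimate. For the rest, we will retain scores on which the hosts agree and use the depletion score wherever they differ. We will then report the weakest binding that supports good growth, for this temperature and expression level.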